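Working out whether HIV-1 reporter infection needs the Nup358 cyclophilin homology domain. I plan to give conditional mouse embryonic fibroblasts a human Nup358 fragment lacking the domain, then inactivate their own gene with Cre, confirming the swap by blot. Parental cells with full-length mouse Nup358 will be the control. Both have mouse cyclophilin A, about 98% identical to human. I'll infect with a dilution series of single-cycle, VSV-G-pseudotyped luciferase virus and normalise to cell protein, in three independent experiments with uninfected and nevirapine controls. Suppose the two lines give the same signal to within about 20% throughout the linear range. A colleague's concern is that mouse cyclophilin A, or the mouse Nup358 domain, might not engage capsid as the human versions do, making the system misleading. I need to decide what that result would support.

A single-cycle luciferase virus reports completion of the early steps of infection, including reverse transcription, nuclear import and integration. VSV-G bypasses the receptor barrier in mouse cells, and their major assembly defects come after the steps being measured. In the linear range, signal per unit protein tracks successful infection, while nevirapine confirms that it depends on reverse transcription. Once Cre has removed the endogenous protein, as checked by blot, any infection in the fragment line is proceeding without a Nup358 cyclophilin homology domain.

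Could the species difference make that misleading? Cyclophilin A binds an exposed loop on capsid through its active-site pocket. That pocket is conserved in a mouse protein about 98% identical to ours, so there is little reason to expect different engagement, and both lines share the protein anyway.

The 98% figure does not cover the mouse Nup358 domain, which is present only in the control. For it to hide a real requirement, it would have to be inactive towards capsid, leaving both lines equally crippled. But it is a close orthologue of the human domain, and mouse fibroblasts are readily transduced by VSV-G-pseudotyped HIV-1 vectors, which fits poorly with their lacking an essential import interaction. More directly, the test line has no such domain from either species and still becomes infected. The concern gives me no good reason to discard the comparison.

Agreement within about 20% across the linear range, in three independent experiments, would support the conclusion that the Nup358 cyclophilin homology domain is dispensable for HIV-1 reporter infection in these fibroblasts. The human fragment supports essentially the same infection as full-length mouse Nup358, and any net contribution from the missing domain is small. I would state it that way, naming the cell type and the single-cycle assay, and go ahead with the design as planned.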